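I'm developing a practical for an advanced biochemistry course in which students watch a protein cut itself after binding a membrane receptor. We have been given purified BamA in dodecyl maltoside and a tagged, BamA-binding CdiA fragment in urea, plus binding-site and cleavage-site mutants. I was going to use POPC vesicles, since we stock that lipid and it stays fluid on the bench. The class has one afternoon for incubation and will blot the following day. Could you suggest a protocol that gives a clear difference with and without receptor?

Order DMPC (14:0 phosphatidylcholine) before you plan anything else. POPC is unsaturated, and your students would probably see no cleavage in it. Do not substitute E. coli polar extract, even though BamA folds barrels in that mixture. CdiA seems to use BamA only as a landing site before inserting itself, and it has its own lipid requirements. The useful range is saturated PC with 10 to 14 carbons per chain, with 14 the best.

Prepare the vesicles before class. Add 40 µl of a sonicated 20 mg/ml aqueous DMPC suspension to 200 µl of 10 µM BamA in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside), giving about 600 lipids per protein. Treat a second tube identically, omitting BamA. Give both five minutes on ice, dilute each with 8 ml of buffer without detergent, and keep them cold for 30 minutes. Collect the vesicles at about 250,000 × g for two hours, take up each pellet in 200 µl, and sonicate briefly to translucency.

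Have students mix about 2.5 µM vesicle-bound BamA with 1 µM CdiA, diluted from urea just before use, and withdraw samples across four hours. Use a block at 25 °C, since bench temperatures can drift below DMPC's transition near 24 °C. They should probe for an N-terminal tag and divide the cleaved signal by the sum of cleaved and uncleaved signals.

Expect most of the protein to cleave with BamA and only about a tenth without it, which is ample contrast. The binding mutant should resemble the empty vesicles, and the cleavage mutant should stay whole. If the signal disappoints, pellet and carbonate-wash a 30-minute sample. Around four fifths should remain with the membranes if insertion is working.

Rehearse once, because this behaviour is established for just one fragment, and other temperatures or blends may alter it. Tell the class that these vesicles cannot show what happens in membranes containing lipopolysaccharide.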